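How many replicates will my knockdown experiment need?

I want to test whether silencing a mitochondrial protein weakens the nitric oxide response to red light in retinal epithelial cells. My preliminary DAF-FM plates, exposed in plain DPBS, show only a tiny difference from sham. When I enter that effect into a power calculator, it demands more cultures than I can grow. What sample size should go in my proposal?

Best answer: Redo the pilot with 8 mM sodium pyruvate before calculating anything. Plain DPBS supplies no fuel, so there may be no response for your knockdown to weaken, however many cultures you grow.

Tentatively expect about 15% above sham with pyruvate, nothing without substrate, and about 20% below with succinate. Support is limited to one cell line, wavelength and probe, so compare pyruvate, plain DPBS and any other planned fuel, each against its own sham. Then take the direction, effect size and variance from the buffer you will actually use.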